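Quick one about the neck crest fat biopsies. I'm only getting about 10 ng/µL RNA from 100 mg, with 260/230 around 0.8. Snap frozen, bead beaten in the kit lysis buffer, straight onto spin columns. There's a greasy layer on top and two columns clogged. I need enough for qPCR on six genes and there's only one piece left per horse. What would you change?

I'd switch to a phenol and guanidine lysis, such as QIAzol or TRIzol, and remove the fat before the column. Lipid is almost certainly causing the clogging and losses. Rehearse on spare horse fat before touching the last pieces.

1. Split each piece on dry ice if size allows. Homogenise 50 to 100 mg, still frozen, in at least 1 mL reagent, then stand it for five minutes.

2. Spin at 12,000 g for ten minutes at 4°C. Transfer the lysate from beneath the fat, repeating if it's still greasy.

3. Add 200 µL chloroform per mL of reagent, shake, stand for three minutes and spin cold for 15 minutes.

4. Take the aqueous phase, avoiding the interface, add ethanol as your kit directs and load. Treat with DNase on the column.

5. Add an extra final wash and a dry spin to reduce guanidine carryover. Elute in 30 µL and pass the eluate through again.

Fat yields little RNA, so 1 to 3 µg per 100 mg is respectable. The 260/230 is unreliable at low concentrations, so quantify by fluorescence.

Keep your existing extracts as a fallback. Reverse transcribing 100 ng usually covers six reasonably expressed genes plus references, so if a cDNA dilution series shows no inhibition, you may already have enough.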